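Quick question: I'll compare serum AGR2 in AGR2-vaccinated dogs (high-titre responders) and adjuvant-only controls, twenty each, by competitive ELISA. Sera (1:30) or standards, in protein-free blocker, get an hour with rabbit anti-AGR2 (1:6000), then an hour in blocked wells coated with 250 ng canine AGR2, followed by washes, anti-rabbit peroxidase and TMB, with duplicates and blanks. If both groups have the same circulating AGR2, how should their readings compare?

A competitive ELISA assumes that sample antigen is the only thing preventing the detection antibody from binding the plate. That suits ordinary sera, which contain little antibody against the analyte. Serum from high-titre vaccinated dogs breaks the assumption. Its anti-AGR2 can occupy the coated protein and exclude the rabbit antibody, while going largely unseen by the anti-rabbit conjugate.

To matter, the canine antibody must cover an appreciable share of the coating. The 250 ng applied is roughly 14 pmol, only part of which will remain bound and accessible. At a rough 0.1 to 1 mg/ml of specific IgG, 100 µl of 1:30 serum supplies about 2 to 20 pmol. That is comparable to the coating and far exceeds the rabbit antibody at 1:6000. Substantial blocking is likely wherever the epitopes overlap, as they probably will with a polyclonal vaccine response.

General serum interference is a smaller concern. Protein-free standards may bias absolute concentrations, but the thirtyfold dilution reduces this effect and both groups share it. Only the vaccinated group carries the competing antibody.

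With equal circulating AGR2, the vaccinated dogs should therefore give lower absorbance and falsely higher calculated AGR2. This can be confirmed by adding purified IgG from vaccinated dogs to control serum, with control IgG as the comparator. Depleting IgG would also remove antibody-bound AGR2, so a fair comparison of total AGR2 needs a method such as targeted mass spectrometry after denaturation and digestion.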